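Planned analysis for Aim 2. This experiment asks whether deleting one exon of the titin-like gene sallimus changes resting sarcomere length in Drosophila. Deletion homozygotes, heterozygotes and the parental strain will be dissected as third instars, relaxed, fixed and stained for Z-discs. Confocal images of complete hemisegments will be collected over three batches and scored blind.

Compare the three genotypes using only VL3 fibres within one prespecified length window, averaged per larva. Start from 400–500 µm and move the limits to where pilot samples overlap. Sarcomere length rises with body size inside this instar, so unrestricted means could present a growth defect as a structural one. Because evidence across laboratories is inconsistent, verify that slope in the pilot. Keep Tubby balancers out of every group, as the marker shortens sarcomeres. Record locomotion before interpreting any lengthening, which weaker contractile activity can also produce.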